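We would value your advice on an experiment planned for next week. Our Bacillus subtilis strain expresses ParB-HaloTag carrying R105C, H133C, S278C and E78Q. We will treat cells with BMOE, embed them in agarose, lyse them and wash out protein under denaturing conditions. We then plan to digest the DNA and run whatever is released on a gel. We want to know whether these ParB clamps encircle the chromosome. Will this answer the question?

The E78Q substitution is what makes this workable. With normal hydrolysis, most cellular ParB is apparently open, and too few covalent rings form to be informative. Your protein accumulates closed clamps, and the washes remove those that are off DNA, so go ahead.

Run input and retained material side by side. Include a sample without BMOE and a plug treated with nuclease before washing. Selective retention of the doubly cross-linked ring, lost after that nuclease treatment, shows that this mutant entraps chromosomal DNA.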